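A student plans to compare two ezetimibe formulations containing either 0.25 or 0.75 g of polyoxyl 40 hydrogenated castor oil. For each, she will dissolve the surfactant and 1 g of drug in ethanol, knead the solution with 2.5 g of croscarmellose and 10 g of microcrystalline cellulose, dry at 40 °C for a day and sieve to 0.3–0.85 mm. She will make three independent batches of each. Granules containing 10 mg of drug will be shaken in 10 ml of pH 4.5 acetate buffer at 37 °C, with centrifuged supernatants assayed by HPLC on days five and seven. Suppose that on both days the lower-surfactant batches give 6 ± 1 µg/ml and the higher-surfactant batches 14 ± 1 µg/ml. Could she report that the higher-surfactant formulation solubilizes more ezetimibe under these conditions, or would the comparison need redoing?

The first thing I would ask is whether the drug supply limited either result. Ten milligrams in 10 ml is 1,000 µg/ml, so only 0.6% and 1.4% dissolved, and both had a large excess. Could the higher value be temporary supersaturation? Drying from ethanol can leave amorphous drug, and ezetimibe can convert to a hydrate in water, but unchanged values on days five and seven support a plateau. Her claim also does not depend on identifying the solid form.

Next, does matching the drug dose distort the comparison? Each sample contains 25 mg of croscarmellose and 100 mg of cellulose, so the material available to swell or adsorb drug is the same. Only the surfactant differs, at a nominal 0.25 versus 0.75 mg/ml. Typical critical micelle concentrations for this surfactant are a few tenths of a mg/ml or lower, so extra micellar solubilization is plausible, and there is no reason to demand a threefold rise in dissolved drug.

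Fine particles surviving centrifugation would be counted by HPLC, and surfactant can help suspend them. However, centrifugation is a standard separation for this measurement, and nothing in these low, steady, reproducible values points to carryover. Drug held in micelles properly belongs in the result. Degradation is also an unconvincing explanation, since ezetimibe is chiefly vulnerable to alkali, both formulations share a mildly acidic buffer, and neither concentration falls.

Finally, the 8 µg/ml gap is large against a scatter of 1 µg/ml, and it comes from three independently made batches per formulation, so it does not rest on treating the two days as extra replicates.

I am confident she can report the comparison without redoing it. The higher-surfactant formulation solubilized about 2.3 times as much ezetimibe, with an apparent solubility of 14 ± 1 versus 6 ± 1 µg/ml in pH 4.5 acetate buffer at 37 °C after five to seven days.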